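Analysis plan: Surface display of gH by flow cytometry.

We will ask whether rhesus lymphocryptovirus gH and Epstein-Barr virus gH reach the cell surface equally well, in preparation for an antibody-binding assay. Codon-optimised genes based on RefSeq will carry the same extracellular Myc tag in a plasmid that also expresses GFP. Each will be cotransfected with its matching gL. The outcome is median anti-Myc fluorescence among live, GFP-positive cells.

The usual analysis treats the fluorescence ratio between matched constructs as a species effect, but this assumes that both reference proteins are correct. The rhesus RefSeq entry probably contains an assembly error near codon 614. Three additional bases leave the reading frame open while changing a short stretch and removing a cysteine. Expression suffers severely, so we expect dim staining that GFP gating cannot correct.

Sequence review will therefore precede cytometry. Each reference will be compared with an independently sequenced genome, using the same-strain long-read sequence for rhesus gH. We will inspect all differing residues in an alignment with other homologues, regardless of overall identity, and adopt those supported by reads and conservation.

Three constructs will be stained in parallel, with signals kept within the detector's linear range and background subtracted. The ratio of corrected rhesus gH to Epstein-Barr gH will estimate the species difference. The ratio of corrected to RefSeq rhesus gH, differing only in that segment, will estimate the error's effect, whose size we cannot specify beforehand. Any remaining shortfall will prompt checks of transfection and gL expression.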